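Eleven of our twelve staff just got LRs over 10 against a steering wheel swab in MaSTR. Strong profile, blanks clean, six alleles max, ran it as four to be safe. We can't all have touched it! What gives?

You almost certainly didn't. My best bet is that you're reading MaSTR's Simple LR with one contributor too many. Six alleles need only three people, and if three explain a strong profile, the fourth becomes a nearly empty component that almost anyone can fit through dropout. Adding a contributor isn't automatically conservative.

Check the Overall LR first, confirming the definitions in your version. Despite its "sub-sub-source" label, it's the one to use for whether someone contributed. It holds a person in one contributor position across all loci, then averages over positions. The Simple LR doesn't track position, and a spare contributor can push it well above 1, probably because people can match different components at different loci.

Then rerun it as three with everything else unchanged, provided the peak heights are reasonable for three. In the original run, check whether the smallest component is only a percent or two. If the staff's Overall LRs are around or below 1 as four, and both LRs drop well below 1 as three, you have your explanation.

If the Overall LRs are high too, look further, since at most about one unrelated non-contributor in ten should reach 10. Check that both propositions have the same number of contributors and conditioning, and that the frequency table and theta are right. Then check convergence and repeat with longer chains. Compare a few hundred random profiles under both three and four: if their Overall LRs are also high, the problem is in the analysis, and SoftGenetics should see the files.

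Real contamination could account for one or two people, and clean blanks wouldn't exclude it on the swab itself. Anyone whose Overall LR stays high as three, or stands orders of magnitude above the rest, deserves a check of their alleles and their contact with the vehicle or exhibit.

Hold any LRs from the four-person run until this is settled, including a suspect's. Keep both runs on file, disclose any conclusion that changes, and justify the contributor number from the electropherogram, rather than from which run clears the staff. If it really does need four, as steering wheels can, running three could falsely exclude a minor donor. Use the four-person Overall LRs, or, if the trace is beyond your validated limits, report it as unsuitable for comparison and interpret only the well-resolved components, where your SOP allows.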